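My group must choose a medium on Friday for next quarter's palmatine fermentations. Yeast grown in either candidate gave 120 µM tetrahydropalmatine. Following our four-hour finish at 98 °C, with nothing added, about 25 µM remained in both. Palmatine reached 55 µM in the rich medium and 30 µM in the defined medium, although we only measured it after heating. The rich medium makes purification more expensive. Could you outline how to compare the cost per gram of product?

Get final titers before building the cost comparison, because the ranking could change. After four hours, most tetrahydropalmatine has begun oxidizing, but much of it has probably not yet reached palmatine. A day and a half of heat can produce several times as much, so your current numbers could badly overprice both options.

Begin today by assaying both compounds in each unheated broth. The rich medium's apparent lead may be palmatine that was there at harvest. Make sure your standards cover that starting palmatine plus 120 µM.

Next, hold capped replicates with the same air space at 98 °C, withdrawing sets at 4, 12, 24, 36 and 48 hours. Accept a titer only when widely spaced samples show no gain beyond replicate variation.

Calculate each medium's heating yield as its molar palmatine increase divided by its initial tetrahydropalmatine. Do not assume a shared value, since broths range from around a third to 80% and the reason is unknown.

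Finally, divide each batch cost, including the longer heating and purification, by the grams recoverable at its total plateau titer. Recheck the winner at production scale.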